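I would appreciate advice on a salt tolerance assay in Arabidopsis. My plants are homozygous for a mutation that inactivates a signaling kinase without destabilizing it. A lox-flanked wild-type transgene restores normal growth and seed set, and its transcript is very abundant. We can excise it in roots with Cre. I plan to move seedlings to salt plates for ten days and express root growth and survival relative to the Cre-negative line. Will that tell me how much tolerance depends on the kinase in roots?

That ratio could make an important kinase look minor, because the plants in your denominator may also be salt sensitive. Inactive kinase can compete for partners, and a strong transcript signal can conceal a small supply of active protein. Normal seed set does not test the demand that salt creates.

Above all, cross in a native wild-type allele. Produce heterozygous and homozygous siblings with the same transgene dosage, with and without Cre, and normalize to the Cre-negative heterozygotes. Treat the complemented homozygotes as a possible weak mutant.

Next, determine R, the total kinase protein in their roots relative to nontransgenic roots. If mutant protein is unchanged, (R − 1)/R estimates the active fraction. A value below half is a warning, although there is no established cutoff.

Try all four genotypes on salt for the entire ten days, since incomplete rescue may just postpone damage. Score downstream signaling, root injury, and survival. Harvest before the weakest genotype collapses, or test less salt. Some transgenes complement fully, and yours can serve as the reference if it matches the heterozygotes on every measure.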